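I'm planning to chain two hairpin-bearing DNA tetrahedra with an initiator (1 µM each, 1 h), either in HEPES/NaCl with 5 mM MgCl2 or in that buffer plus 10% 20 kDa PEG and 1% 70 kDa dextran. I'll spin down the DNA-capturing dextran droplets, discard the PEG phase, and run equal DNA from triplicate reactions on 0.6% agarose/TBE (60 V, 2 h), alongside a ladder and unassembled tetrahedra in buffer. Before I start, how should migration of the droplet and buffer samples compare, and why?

The comparison rests on what the droplets do to concentration. Dextran forms a small fraction of the volume, so tetrahedra that partition into it could be enriched roughly tenfold. That speeds hairpin opening and encounters between growing chains, while crowding favours hybridisation.

Carried-over dextran could conceivably hold DNA in the wells and imitate assembly. However, it would have to bind DNA or form a persistent mesh. At 70 kDa it is neutral, soluble and diluted on loading, so DNA should leave it early in a two-hour run, much as it leaves Ficoll loading buffer. Slight band distortion is plausible, but a large shift is not.

PEG with salt and magnesium can also condense DNA. Most PEG leaves with the upper phase, though, and condensation reverses on dilution into TBE, whose EDTA binds magnesium. Base-paired chains should survive those conditions in both samples.

Crowding could also promote hairpin opening without initiator. Well-designed stems should keep this minor over an hour, and a droplet reaction lacking initiator would show its extent.

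I expect the droplet samples to migrate more slowly, as a smear shifted towards the wells, with less free tetrahedron and possibly some material retained at the origin. Buffer reactions should give shorter, faster products, and unassembled tetrahedra should run fastest. The shift would reflect greater assembly in the concentrated phase, although the gap will narrow if the buffer reaction nears completion within the hour. Use the ladder only for relative comparison, since these structures migrate differently from linear DNA.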